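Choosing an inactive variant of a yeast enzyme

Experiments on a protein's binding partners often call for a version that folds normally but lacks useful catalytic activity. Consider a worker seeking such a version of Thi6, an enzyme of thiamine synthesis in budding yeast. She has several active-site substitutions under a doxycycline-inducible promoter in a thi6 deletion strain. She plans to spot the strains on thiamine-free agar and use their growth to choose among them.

The expression level largely determines what this test can detect. Yeast requires very little thiamine, so full induction may let a severely defective enzyme support normal growth. The most useful variants could then be discarded as functional.

First deplete stored vitamin by growing washed cells in thiamine-free medium. Spot the variants, wild type and empty vector on thiamine-free plates containing doxycycline from zero upward, and on a supplemented plate to establish viability. Score at the lowest dose where the wild type grows well and the vector does not, using no inducer if possible. Should every variant grow there, move to a weaker promoter or lower copy number and retest the wild type.

Growth confined to higher doses is compatible with loss of a catalytic residue, although it warns of residual activity. Failure at every dose also marks a candidate. Such rescue is sparsely documented, and the dose series tests whether it occurs for this enzyme.

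Neither pattern excludes instability. Purify the chosen protein, check its folding, and measure it against the wild type over a range of concentrations.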